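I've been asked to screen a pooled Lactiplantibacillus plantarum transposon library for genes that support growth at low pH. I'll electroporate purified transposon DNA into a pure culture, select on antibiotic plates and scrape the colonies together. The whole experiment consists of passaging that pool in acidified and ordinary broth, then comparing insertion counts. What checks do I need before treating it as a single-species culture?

The transposon goes in as purified DNA, so no second organism ever touches these cells. I would look specifically for E. coli if I were pooling colonies from a mating and feeding them to germ-free mice. With conjugation-made Bilophila libraries, it can show up in stool DNA despite selection, most plausibly from lingering donor, and qPCR for the recipient misses it. My screen has neither a live donor nor animals. I'll use normal aseptic technique, streak the routine purity plates and start the passages.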